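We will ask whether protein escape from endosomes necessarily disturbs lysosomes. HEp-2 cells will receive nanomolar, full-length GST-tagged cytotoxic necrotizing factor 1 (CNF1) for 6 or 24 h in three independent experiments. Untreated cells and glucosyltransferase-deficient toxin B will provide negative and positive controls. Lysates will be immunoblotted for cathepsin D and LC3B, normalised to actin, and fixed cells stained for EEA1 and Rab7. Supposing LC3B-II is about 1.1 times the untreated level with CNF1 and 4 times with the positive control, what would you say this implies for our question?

A claim that escape necessarily disturbs lysosomes can be overturned by one good counterexample, so the main issue is whether CNF1 really escaped. An inactive preparation, or one hindered by its GST tag, would also leave LC3B-II unchanged. That seems unlikely here, because GST-tagged CNF1 is generally active, HEp-2 cells are a standard responsive line, and nanomolar concentrations are well above those needed for an effect. Your fixed cells also offer a direct check. Spreading, enlargement and emerging multinucleation by 24 hours would show that the catalytic domain reached its Rho GTPase targets in the cytosol.

The other issue is how much LC3B-II can tell you. Its level reflects both formation and lysosomal clearance, so reduced formation could in principle conceal impaired clearance. The two would have to cancel closely at both time points, which is less likely than there being little effect. The fourfold response to toxin B shows that these cells and this blot can reveal a substantial disturbance, while 1.1-fold is within ordinary blotting variation. Small, quickly repaired membrane lesions could still go unnoticed, but they would be quite different from the sustained response in your positive control.

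I would read the result as evidence that protein escape from endosomes does not necessarily disturb lysosomes, at least by this measure and over 6 to 24 hours. Normal cathepsin D maturation and unchanged EEA1 and Rab7 compartments would complete that case, alongside the expected CNF1 morphology. The toxin B response then points to something particular to that protein, such as its membrane interactions or the amount accumulating in endosomes, rather than an inevitable consequence of reaching the cytosol.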